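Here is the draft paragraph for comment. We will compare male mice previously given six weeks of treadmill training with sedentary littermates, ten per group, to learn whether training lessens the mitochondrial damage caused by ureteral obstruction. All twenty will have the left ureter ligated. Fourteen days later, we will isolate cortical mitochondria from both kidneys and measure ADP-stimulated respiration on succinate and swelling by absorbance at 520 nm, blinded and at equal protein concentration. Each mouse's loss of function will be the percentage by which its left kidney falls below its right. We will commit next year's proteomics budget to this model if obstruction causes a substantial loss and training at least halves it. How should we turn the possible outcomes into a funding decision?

Your rule works only if the left-to-right percentage tracks damage, so I would test that first. Blinding and littermates deal reasonably with observer and genetic bias. Too mild an injury is unlikely, since fourteen days of complete obstruction normally causes severe tubular atrophy in mice. Isolation could favour surviving mitochondria and understate the loss, but that mainly limits the claim to recoverable mitochondria, which are presumably also what you would send for proteomics.

The denominator is harder to defend. The right kidney spends those two weeks doing the work of both, and it is known to enlarge and adapt metabolically. It also shares the circulation with an injured organ. Its mitochondria may therefore improve or deteriorate, and training, which acts on the whole animal, may change that response. With all twenty mice ligated, nothing shows where normal lies.

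Could this be large enough to change your decision? As an illustration, let normal respiration be 100. A sedentary mouse with a left value of 70 and a compensating right value of 140 shows a 50% loss. A trained mouse with the same 70 on the left and 90 on the right shows 22%, passing your test with no protection of the obstructed kidney. Conversely, if training preserves both sides, moving them from 40 and 70 to 57 and 100, the loss stays at 43% and you reject a real benefit. These are risks and not predictions, but raw values alone could not separate a training effect at baseline from an altered response to obstruction. I am fairly sure the percentage is unsafe as a funding criterion.

Add sham-operated trained and sedentary groups, processed alongside the others, and define loss as the obstructed left kidney against sham left kidneys of the same training status. Make absolute respiration the primary measurement, with swelling as support. Fund the proteomics if sedentary mice show a substantial loss, training at least halves it, and the confidence interval for the training-by-obstruction interaction excludes no benefit. Decline if the data exclude a halving, and hold the money if they cannot distinguish those outcomes.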